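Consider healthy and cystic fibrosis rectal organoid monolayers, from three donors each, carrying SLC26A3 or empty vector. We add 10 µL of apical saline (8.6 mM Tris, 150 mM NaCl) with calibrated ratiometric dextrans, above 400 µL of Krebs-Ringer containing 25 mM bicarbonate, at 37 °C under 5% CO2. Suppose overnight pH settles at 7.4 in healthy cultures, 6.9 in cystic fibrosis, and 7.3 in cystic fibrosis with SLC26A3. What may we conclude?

From the cells' position, the experiment begins with a thin layer of nearly isotonic, chloride-rich, bicarbonate-free fluid arriving on the apical surface. Their basolateral side remains in warm, bicarbonate-buffered Ringer. Within minutes, CO2 enters the apical film and lowers its pH, and the steep bicarbonate gradient favours secretion. Over the following hours, bicarbonate accumulates until secretion, acid output and leak balance.

The artificial starting fluid could matter if the cells were still working against it at measurement. However, it contains only 86 nmol of Tris, against 10 µmol of bicarbonate below, and only around 15% of that Tris changes protonation between pH 6.9 and 7.4. Under 5% CO2, pH values of 6.9, 7.3 and 7.4 correspond to roughly 8, 20 and 25 mM bicarbonate. The Tris contribution to those differences is about 1 to 1.5 mM, far short of the 12 mM gained with SLC26A3. It could affect early kinetics, but the cells have had all night to condition the film, and the pH has settled.

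A second possibility is that cells stressed by overnight incubation or transgene expression become leaky, letting the film drift towards the bath pH of about 7.4 and mimicking rescue. Yet the empty-vector cystic fibrosis cultures hold a half-unit gradient under the same conditions, so the incubation is evidently tolerable. Damage would have to be substantial and specific to SLC26A3, which is much less likely than the protein performing its normal exchange of luminal chloride for cellular bicarbonate. Transepithelial resistance would readily confirm this.

The cystic fibrosis monolayers therefore maintain a more acidic apical surface, and SLC26A3 expression largely corrects it, recovering 0.4 of the 0.5 pH unit deficit. This is consistent with increased bicarbonate secretion despite defective CFTR. The conclusion applies to resting pH in these cultures and does not establish restored chloride or fluid secretion.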